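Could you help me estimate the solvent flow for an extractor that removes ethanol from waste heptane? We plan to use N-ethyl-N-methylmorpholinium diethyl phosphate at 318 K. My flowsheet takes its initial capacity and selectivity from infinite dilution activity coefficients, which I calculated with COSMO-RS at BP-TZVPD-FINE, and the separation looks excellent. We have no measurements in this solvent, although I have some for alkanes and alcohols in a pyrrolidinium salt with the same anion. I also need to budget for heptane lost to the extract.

First, choose the calculation level separately for heptane and ethanol, with BP-SVP-AM1 among the candidates. FINE generally handles alcohols well in these solvents but can overstate alkane coefficients roughly tenfold. Your selectivity, γ∞(heptane)/γ∞(ethanol), would be inflated by that factor, and your heptane loss similarly understated. BP-SVP-AM1, though cheapest, tends to land nearest for alkanes, on the low side. BP-TZVP lands lower still.

This does not hold in every laboratory's experience, so check it with your pyrrolidinium data. Calculate those systems at all three levels, generating ions and solutes to match each parametrization. With separate ions, make sure γ∞ is halved exactly once, by you or by the software. For alkanes and alcohols in turn, adopt the level with the lowest root mean square of ln(predicted/measured), and note the mean as its bias.

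Next, recalculate both coefficients in your morpholinium solvent and rerun the flowsheet. Vary each by at least a factor of two in both directions. If the solvent flow or heptane budget becomes unacceptable, measure those coefficients before ordering equipment.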